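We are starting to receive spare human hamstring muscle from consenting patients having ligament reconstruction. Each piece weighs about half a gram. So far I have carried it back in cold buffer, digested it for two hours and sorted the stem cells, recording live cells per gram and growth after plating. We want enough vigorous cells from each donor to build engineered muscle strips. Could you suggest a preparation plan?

Muscle stem cells respond to being extracted, so your counts and growth curves partly reflect the extraction. In mouse cells, digestion switches on p38 and JNK, which drive premature activation and death. Cooling after two hours is too late to prevent this.

Make full-strength buffers on the day with SB202190 at 10 µM against p38 and SP600125 at 2.5 µM against JNK. Have the surgeon drop the tissue into HBSS with 0.2% BSA, antibiotics and both drugs at one-tenth strength. Washes also take one-tenth strength, while everything else, from mincing to the sorter's collection tube, takes full strength.

Digest at 37 °C in two 20-minute rounds. Between them, transfer released cells to ice-cold inhibitor buffer and renew the enzymes on the remaining pieces. Sort live, lineage-negative, CD34-negative cells that carry CD29, CD56 and α7-integrin.

Human evidence is thin and does not separate the drugs' effect from that of timing. Split your first specimens between inhibitors and DMSO, digest them equally, and compare yield and growth. If release is poor, use a time course to find the shortest adequate digestion.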